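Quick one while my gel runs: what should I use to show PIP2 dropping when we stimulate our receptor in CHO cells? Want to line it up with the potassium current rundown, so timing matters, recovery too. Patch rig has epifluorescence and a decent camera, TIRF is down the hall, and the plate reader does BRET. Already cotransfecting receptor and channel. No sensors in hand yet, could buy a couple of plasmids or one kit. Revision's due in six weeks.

I'd use PLCδ1-PH-GFP on the patch rig, imaging the same cell you record from. It leaves the membrane as PIP2 falls and returns with resynthesis, giving you both time courses on one clock. Epifluorescence is enough if you measure the rise in cytosolic brightness. Order it from Addgene along with the tagged Tubby C-terminal domain, preferably R332H. The PH domain also binds IP3, whereas Tubby doesn't, so agreement between them answers the obvious reviewer objection.

Start with the sensor at about a fifth of your total DNA, record after 24 to 48 hours, and choose dim cells with a clear rim. Excess sensor buffers PIP2, so check that current inhibition and recovery match sensor-free cells. Use perforated patch if possible, because whole-cell dialysis impairs recovery. Otherwise, include 3 to 5 mM MgATP and about 0.1 to 0.3 mM GTP.

Take a frame every second at low illumination, triggered from your acquisition software. Record a minute of baseline, 30 to 60 seconds of agonist and five to ten minutes of washout, slowing to every five seconds for recovery. Plot background-subtracted F/F0 from a cytosolic region outside the nucleus alongside normalised current, and compare half-times in around ten cells over three transfections. Include vehicle runs for bleaching and spontaneous rundown. The curves needn't superimpose, since channel and sensor have different PIP2 affinities.

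If the cytosolic change is too small, TIRF gives a cleaner membrane signal, though you'd need matched temperature and perfusion to compare it with separate recordings. BRET is better for dose-response curves, but needs other constructs and gives population averages. I'd skip the kit, as lipid extraction gives poor time resolution.

Order today and try imaging alone first. If translocation isn't convincing by the end of week two, move to TIRF while you still have a month.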